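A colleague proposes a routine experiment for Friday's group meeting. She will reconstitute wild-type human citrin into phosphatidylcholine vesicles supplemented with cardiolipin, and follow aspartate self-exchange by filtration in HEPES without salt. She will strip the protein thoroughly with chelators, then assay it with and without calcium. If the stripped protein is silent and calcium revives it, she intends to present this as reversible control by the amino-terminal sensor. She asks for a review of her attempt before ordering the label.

Her revival experiment could give exactly that picture with the sensor deleted. Citrin exchange in salt-free anionic vesicles has a cation requirement that either calcium or magnesium satisfies. Vesicles might be unstable without cations, stick poorly to filters, or repel aspartate, but none of these explanations is established. As designed, her experiment cannot separate that requirement from regulation.

The essential revision is to supply magnesium on both sides of the comparison. It supports full transport without calcium and eliminates the spurious activation.

She can keep the stripping, although it offers no protection from this problem. A serviceable version uses buffers treated with 3 g/L Chelex 100 before magnesium is added. The protein spends 30 minutes in EGTA and EDTA, each at 50 mM, and is desalted into detergent buffer containing 5 mM EGTA.

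She should then form the proteoliposomes with 3 mM MgCl₂ and 5 mM EGTA. Both assay solutions should contain 20 mM HEPES at pH 7.4, 5 mM EGTA and approximately 1.5 mM free magnesium, which is an opening choice because the amount needed is unknown. One receives no calcium, and the other receives about 6 mM to leave 1 mM free. She must account for EGTA binding when equalizing free magnesium, and check pH after adding the metals.

Two more proteins belong in both solutions. Citrin without its sensor reveals any response that does not require that domain, provided it remains active, since truncation can weaken transport. A folded calcium-site mutant addresses the objection that magnesium just occupies the calcium site, because full activity would argue against that.

If exchange is restored by magnesium and calcium adds nothing, her slide should make no regulatory claim. If an increase remains, she should test higher magnesium and present sensor control only if it survives and the active truncated protein does not share it.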